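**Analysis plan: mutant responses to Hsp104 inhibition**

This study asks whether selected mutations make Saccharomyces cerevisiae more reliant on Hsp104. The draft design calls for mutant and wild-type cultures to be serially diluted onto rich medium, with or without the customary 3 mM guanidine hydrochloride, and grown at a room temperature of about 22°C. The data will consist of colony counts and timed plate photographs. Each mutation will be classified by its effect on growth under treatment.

A quick reading would label every strain that fails on the drug as Hsp104-dependent, when wild type itself may fail under these conditions. Guanidine at 3 mM is well tolerated at 30°C but can slow or abolish colony formation near 22°C. We will therefore fix the conditions before classifying anything.

**Temperature.** We will use 30°C if the strains and question permit, and otherwise the warmest suitable incubator setting. Existing support comes from qualitative assays of a few strains and supplies neither a threshold temperature nor a validated cold dose.

**Dose selection.** Wild type and mutants will be spotted on 0, 0.5, 1, 2 and 3 mM at the final temperature and dilutions. Streak growth will not count as tolerance, because streaks are less inhibited. Wild type on the same batch at 30°C will serve as a check on plate preparation.

**Measurements.** Colony sizes will be recorded at common time points, with extended incubation to separate delayed from absent growth. Relative plating efficiency will equal the dilution-corrected count with drug divided by that without. We will carry forward the highest dose that dependably yields isolated colonies.

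**Activity.** Since a reduced dose may inhibit incompletely, a prion reporter will undergo single-colony passages with and without it. Cured fractions will be scored on drug-free medium, and only periods of division will count as curing time. If growth and inhibition cannot be combined, we will work genetically, using transient dominant-negative Hsp104 for any curing required.

**Comparison.** Each mutant's ratio of treated to untreated growth will be compared with the wild-type ratio at the same temperature. If wild type scarcely grows, we will repeat at a lower dose before scoring.

**Interpretation.** Differences will be reported as guanidine sensitivity. We will claim Hsp104 dependence only where deleting HSP104 produces the same defect in untreated cells.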